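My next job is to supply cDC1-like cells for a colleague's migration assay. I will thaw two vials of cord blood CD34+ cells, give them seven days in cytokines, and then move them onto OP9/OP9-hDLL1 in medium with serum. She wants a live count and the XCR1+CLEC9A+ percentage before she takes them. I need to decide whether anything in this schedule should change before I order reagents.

The step worth a second thought is the week without feeders. If I were sorting progenitors from the blood of healthy, non-mobilized adults, they would fail to expand there. In that case I would start them on feeders with an adapted cytokine mix, and use human bone marrow mesenchymal stromal cells in place of parental OP9, alongside OP9-hDLL1. With those progenitors, the feeder change brings something like a tenfold rise in live yield. Experience is uneven from lab to lab, so even then I would test both feeder mixes on the same donors before committing.

My vials are cord blood, though. These cells do expand in cytokines alone, and they go on to make cDC1-like cells on OP9/OP9-hDLL1. Dropping the first week would cost me useful growth, and I have no reason here to bring in another feeder type.

I will order the usual reagents, keep the seven-day expansion, and differentiate on our standard feeders. At harvest I will take the two measurements she wants and hand the cells over.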